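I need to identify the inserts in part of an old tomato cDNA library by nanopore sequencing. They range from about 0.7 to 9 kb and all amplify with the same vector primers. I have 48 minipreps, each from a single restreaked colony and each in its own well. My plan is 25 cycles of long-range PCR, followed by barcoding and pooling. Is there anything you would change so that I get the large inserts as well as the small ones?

Go ahead as planned. Competition between lengths becomes a concern when short and long templates share a tube, especially when scarce input demands around 40 cycles. In that setting, four ten-cycle rounds, separated by bead cleanup and transfer of one third into new reagents, can provide enough DNA while keeping the size range.

Each of your wells holds one clone, with plenty of template. A 9 kb insert never meets a 0.7 kb competitor during PCR, so dividing the run offers little.

Use about 1 ng of plasmid per well and run your 25 cycles without interruption, allowing enough extension time for 9 kb. Check for one main band per well, and repeat any failures individually. Purify and quantify the products, then convert mass using fmol ≈ 1,515 × ng / length in bp. Ligate barcodes and pool equal molar amounts, since equal masses would give small inserts far more molecules. Sequence without amplifying the pool, and build one consensus per barcode.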